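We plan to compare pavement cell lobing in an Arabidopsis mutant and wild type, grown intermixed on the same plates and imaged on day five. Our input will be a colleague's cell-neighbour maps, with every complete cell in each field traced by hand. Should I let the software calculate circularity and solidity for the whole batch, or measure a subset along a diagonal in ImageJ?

Most people would first ask about growth conditions, but sharing plates takes care of that.

Batch processing raises a subtler question, because a step that silently leaves out one kind of object skews whatever is measured afterward. Skimming cultured fat cells after a spin, for instance, can leave the wanted cells behind in the pellet. With pavement cells, automated segmentation apparently drops some large, highly lobed ones, so a more-lobed mutant can look normal until it is checked against independent outlines.

For that to happen, though, the program has to decide which cells get an outline. Yours will all have been traced already, and the computer will only do arithmetic on them. A diagonal would just give you fewer of the same cells. Run the whole batch, and compare circularity and solidity between genotypes with plants as your replicates.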